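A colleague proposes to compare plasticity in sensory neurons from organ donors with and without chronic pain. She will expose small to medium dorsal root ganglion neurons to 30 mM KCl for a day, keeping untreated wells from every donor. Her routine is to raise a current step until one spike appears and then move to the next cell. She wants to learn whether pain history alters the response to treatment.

This routine could miss the plasticity in both donor groups. After KCl, such human neurons require larger ramps and fire less at four times step rheobase, while step rheobase itself mostly looks similar.

Each cell needs 1 s ramps and steps from −60 mV, in 100 pA increments to 10 nA, with spike counts through four times rheobase. She should tally ramp failures that still spike to steps, score them as 10 nA, and also analyze responders separately. I recommend making these changes before the first tissue arrives.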